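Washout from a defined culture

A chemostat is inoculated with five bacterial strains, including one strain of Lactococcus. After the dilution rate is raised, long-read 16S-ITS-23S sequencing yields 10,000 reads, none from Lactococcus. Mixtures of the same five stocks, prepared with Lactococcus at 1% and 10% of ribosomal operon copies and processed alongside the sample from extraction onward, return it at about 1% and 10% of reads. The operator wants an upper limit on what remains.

Zero long reads can conceal a genus at 10% or more when its strains amplify poorly or are misassigned, even if other samples test positive. Such losses vary among laboratories, so check recovery in your own workflow.

Here the mixtures supply that check. They contain the very strain in the vessel and show a relative recovery, r, close to 1. The 95% ceiling for N reads, 3/(N × r), therefore reduces to the usual 3/N. Report Lactococcus as undetected, with an upper limit of about 3/10,000, or 0.03% of operon copies.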